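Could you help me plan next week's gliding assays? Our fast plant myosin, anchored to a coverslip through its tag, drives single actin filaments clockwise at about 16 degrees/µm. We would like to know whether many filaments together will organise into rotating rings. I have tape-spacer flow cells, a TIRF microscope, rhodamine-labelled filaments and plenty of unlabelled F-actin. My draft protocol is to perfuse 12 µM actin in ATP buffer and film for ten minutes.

The most important change is to use less actin. Aim for about 15 filaments/µm², near where collective motion begins. Rings need collisions, but filaments first stream along the perfusion direction and must curve out of those streams to close a loop. Crowding seems to hold them in line, so a few times this density gives fewer, later rings. A longer movie only partly makes up for that.

1. With sparse filaments, increase the myosin loading until curvature stops rising. Circle diameter is 115/κ µm for a curvature of κ degrees/µm, so your present value suggests rings of roughly 7 µm or larger.

2. Perfuse about 2.4 µM unlabelled F-actin containing a known trace of labelled filaments, without ATP. Leave out methylcellulose, which can destabilise rings at 0.5% or more.

3. Let the actin bind, then wash out free filaments. Dense actin delivered with ATP and left unwashed can simply stream for half an hour. Gentle perfusion might help too, though that is untested.

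4. Calculate density as labelled count ÷ (area × labelled fraction). With one filament in 500 labelled, you want about 75 visible in 2,500 µm². Adjust the loading to match.

5. Add ATP and record immediately for 15–20 minutes, keeping illumination low. Score rings after ten minutes, since some early ones dissolve.

6. Check that each ring stays in place and turns clockwise, as your single filaments do. Around a tenth of its filaments may travel the other way.

If streams persist, reduce the actin and check your wash. If filaments only circle independently, add more.

The target rests mainly on one motor, and the lowest workable density is unknown, so run a chamber on either side of it. Recalibrate whenever you change the motor, filament length or additives.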